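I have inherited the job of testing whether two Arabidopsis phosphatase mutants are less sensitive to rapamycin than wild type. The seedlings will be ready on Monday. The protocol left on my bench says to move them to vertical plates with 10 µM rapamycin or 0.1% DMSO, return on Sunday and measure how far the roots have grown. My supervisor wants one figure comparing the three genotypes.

I should mark the root tips on Monday and at the same hour every day through Sunday, then compare genotypes only while the rapamycin is working. At this dose it may stop holding roots back by Tuesday or Wednesday. Sunday's total would mostly record recovered growth, making even wild type look insensitive and leaving little room to detect resistance.

One final scan with a ruler will let me measure between marks. For each genotype, I will divide the average daily gain on drug by that day's average gain on DMSO, using replicate plates for error bars. If the ratios drift back to 1, I will use the first two days for all three genotypes and test the genotype-by-treatment interaction on log growth, including plate in the model. The figure will show the full time course.

The evidence for fading is slim, and precipitation is only a suspected cause, so I will look for deposits as I mark. I will also include AZD-8055 plates. If inhibition persists there, recovery on rapamycin points to the compound, and I should not call it resistance.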